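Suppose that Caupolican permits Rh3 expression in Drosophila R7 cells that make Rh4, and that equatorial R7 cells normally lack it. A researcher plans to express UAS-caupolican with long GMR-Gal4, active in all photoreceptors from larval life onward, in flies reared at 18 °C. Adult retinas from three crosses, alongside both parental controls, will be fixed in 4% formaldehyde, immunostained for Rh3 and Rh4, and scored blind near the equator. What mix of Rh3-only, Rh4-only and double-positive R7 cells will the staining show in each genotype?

Gal4 is less active at 18 °C, which raises the question of whether enough Caupolican will be made. Long GMR is a strong, sustained driver, however, so cool rearing should leave useful expression while limiting disruption of eye development. Scoring near the equator also avoids the natural co-expression in the dorsal third.

Both parental controls should show the normal mosaic of roughly 30% Rh3-only and 70% Rh4-only R7 cells, with almost no double positives. In flies carrying both transgenes, the Rh4 cells should gain Rh3, giving up to roughly 70% double positives and few or no Rh4-only cells. The Rh3-only class should stay near 30%, since permitting Rh3 does not switch on Rh4.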